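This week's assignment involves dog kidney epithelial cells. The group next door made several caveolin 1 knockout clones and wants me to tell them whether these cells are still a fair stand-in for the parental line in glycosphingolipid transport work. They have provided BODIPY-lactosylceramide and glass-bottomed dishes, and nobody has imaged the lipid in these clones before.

Most people would label on ice, rinse, and warm for 15 minutes. I could easily pass a defective clone that way, because caveolae are slow and other entry routes probably swamp them at first. In mouse fibroblasts, the fault surfaces only after a long stretch of lipid surplus. Waiting longer after the rinse would not provide that surplus.

So I will bathe the cells in 5 µM albumin-complexed probe for a full 3 hours at 37 °C, rinse, and chase for 1 hour. Shortly before live imaging, I will add 20 nM LysoTracker Deep Red. My measure is the proportion of each cell's background-subtracted BODIPY fluorescence lying in stained lysosomes. I will still do the ice-only and quarter-hour dishes, expecting no genotype difference there. Agreement early and separation after loading would point toward missorting.

I cannot assume kidney cells behave like fibroblasts, especially as different groups get different answers. To check, I will run a concentration series at fixed time and a time series at fixed concentration, then ask whether restoring caveolin 1 reverses any difference.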